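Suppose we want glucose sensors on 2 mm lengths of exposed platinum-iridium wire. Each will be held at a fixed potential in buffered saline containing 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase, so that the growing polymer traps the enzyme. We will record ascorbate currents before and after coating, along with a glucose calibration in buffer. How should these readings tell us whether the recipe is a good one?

Let A be the bare wire's current in 1 mM ascorbate, and b the fraction the film blocks. The remaining interference is A(1 − b). With glucose slope S, the signal in 1 mM glucose is approximately S × 1 mM. Interference relative to signal is therefore

R = A(1 − b) / (S × 1 mM).

A blocking test measures only b, which exceeds 99% whether the film grows from 10 or 300 mM monomer. But S is about 50 times smaller at 10 mM. Shrinking the denominator that much, with no better numerator, makes R at least 50 times worse while the barrier still looks excellent.

So begin at 300 mM, growing for 15 minutes at +0.7 V versus saturated calomel. Results differ between labs, so coat several wires that way and several at 10 mM, changing nothing else. Fit S for each, and obtain R directly by dividing its current in 1 mM ascorbate by its current in 1 mM glucose. Adopt 300 mM if it clearly gives higher S and lower R. Otherwise, keep 10 mM.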